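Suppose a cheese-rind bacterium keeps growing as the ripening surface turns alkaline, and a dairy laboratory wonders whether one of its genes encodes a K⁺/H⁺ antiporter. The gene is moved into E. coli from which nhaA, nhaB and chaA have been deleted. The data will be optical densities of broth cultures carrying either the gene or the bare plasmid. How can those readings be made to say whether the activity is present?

Begin with what produces turbidity. A culture grows in alkali when its cells can keep their cytoplasm from becoming too alkaline. As a rough model, call the host's remaining capacity H, the cloned gene's contribution G, and the demand imposed by the medium D. A yes/no test requires H < D < H + G.

H is not fixed. Added potassium raises it, probably through remaining transporters such as MdtM, though that explanation is unproven. With the usual 87 mM KCl, H exceeds D at pH 8.0, and both cultures grow. Moving to pH 8.5 lifts D above H, but possibly above H + G as well, which hides a real antiporter.

It is therefore better to lower H by omitting KCl while holding pH 8.0. The nutrients still supply enough potassium for rescue. The procedure follows from this.

1. Combine 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid per litre, and bring to pH 8.0 with Tris base. Exclude KCl, NaCl, KOH and NaOH, which would put cations back.
2. Run the bare plasmid to test H < D, and a known K⁺/H⁺ antiporter to show that rescue is attainable. Add a Na⁺(Li⁺)-only antiporter to test whether contaminating sodium could supply G.
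3. Preculture at pH 7.0 without added KCl to OD600 1.0, and inoculate at 1%.
4. Measure OD600 after 24 hours at 37 °C, because a lagging culture read early resembles a failed one.
5. Require universal growth at pH 7.0, with only the positive growing among the controls at pH 8.0. The settings rest on little evidence, and trace cations shift H between batches. If necessary, step through pH 7.5–8.5 and select the mildest separating condition.

Finally, G may be small when a low-affinity transporter meets scarce potassium, so repeat negatives with 87 mM KCl. Because growth is indirect evidence, confirm positives by acridine orange dequenching in everted vesicles with sodium-free KCl.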